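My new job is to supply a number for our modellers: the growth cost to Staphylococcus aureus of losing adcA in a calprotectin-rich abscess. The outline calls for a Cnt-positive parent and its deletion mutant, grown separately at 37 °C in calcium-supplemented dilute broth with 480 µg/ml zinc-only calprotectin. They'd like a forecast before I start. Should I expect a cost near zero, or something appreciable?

This number will be measured under a single shortage and applied where several occur together. A gene's cost depends on how well its alternatives work, and relieving the other shortages can change that in either direction.

The alternative to AdcA is Cnt, whose metallophore picks up several metals besides zinc. With this protein, manganese and iron stay accessible and probably get in the way of its zinc collection. The direction is something I have to take from known behaviour, thin as the evidence is: around this dose, the mutant can suffer with zinc-only protein while showing no detectable cost with wild type. I'd therefore forecast an appreciable cost from the outline, and the model might then eliminate mutants that native calprotectin would leave alone.

I'll measure the parameter with wild-type protein instead, at several doses up to strong inhibition, holding added manganese and zinc at 1 µM each. For each strain, R will be blanked density with protein over that without, and the cost will be 1 − R(mutant)/R(parent). That may be close to zero. Any variant value gets its own label, as the cost in an environment where other metals remain available.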